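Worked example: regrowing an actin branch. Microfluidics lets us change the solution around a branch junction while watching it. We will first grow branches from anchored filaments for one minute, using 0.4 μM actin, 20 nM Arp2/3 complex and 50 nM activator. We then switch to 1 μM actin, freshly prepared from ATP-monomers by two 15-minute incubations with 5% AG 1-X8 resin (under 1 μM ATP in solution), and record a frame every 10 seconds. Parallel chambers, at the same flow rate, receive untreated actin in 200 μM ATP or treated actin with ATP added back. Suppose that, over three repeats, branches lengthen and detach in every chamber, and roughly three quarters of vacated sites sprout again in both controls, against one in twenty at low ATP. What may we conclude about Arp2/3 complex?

Follow an actin monomer through the preparation first, because if the resin left it without nucleotide, poor regrowth could simply reflect poor actin. The resin takes up free ATP readily, but the monomer holds its own ATP with roughly nanomolar affinity and releases it slowly. Some monomers could lose it and denature during the incubations or a long wait in the reservoir, so fresh preparation matters. To explain a fifteenfold fall in regrowth, however, the usable actin would have to drop from 1 μM much of the way towards the critical concentration of about 0.1 μM. Branches would then barely grow, whereas yours keep lengthening, and you can confirm comparable speeds from the same movies. Rescue by added ATP also argues against irreversible damage or loss of actin on the resin.

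Now follow the Arp2/3 complex. It binds ATP, starts a branch and hydrolyses that ATP, so it is in the ADP state when the daughter filament detaches. Free complex and activator have been washed away by then, so a new branch at the same site most plausibly comes from the original complex remaining on the mother filament. In 200 μM ATP, it can quickly swap ADP for ATP and accept new monomers. Below 1 μM, reloading is much slower, and it is likely to fall off first. Residual ATP could account for the occasional success.

You may conclude that Arp2/3 complex usually survives debranching on the mother filament, at least three quarters of the time under these conditions, and can nucleate again without fresh activator, but needs ATP in solution to do so efficiently. Nucleotide exchange on the retained complex is the likeliest explanation. These data do not tell you whether Arp2, Arp3 or both must reload, or whether ATP chiefly keeps the complex attached or restores its activity.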